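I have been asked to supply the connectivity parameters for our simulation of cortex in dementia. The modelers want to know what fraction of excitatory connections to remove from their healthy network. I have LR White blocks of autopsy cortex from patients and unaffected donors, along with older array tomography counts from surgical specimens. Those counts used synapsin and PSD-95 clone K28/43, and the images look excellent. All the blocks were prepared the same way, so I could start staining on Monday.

I should start with K28/77 and test it, alongside K28/74 and K28/37, on several of these autopsy brains. K28/43 can go almost blank in such tissue while its siblings still label synapses, so I could end up deleting connections that were never lost.

I will titrate each, keep whichever best gives puncta beside synapsin across adjacent sections, and use it throughout. A second clone must reproduce any deficit. The evidence is only qualitative, and working clones may not recover surgical densities, so the unaffected autopsy donors will provide my baseline.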